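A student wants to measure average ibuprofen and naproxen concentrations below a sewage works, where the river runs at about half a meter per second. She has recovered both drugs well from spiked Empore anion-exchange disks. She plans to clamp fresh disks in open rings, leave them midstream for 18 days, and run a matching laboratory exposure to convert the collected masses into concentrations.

**1. What threatens this plan despite the good recoveries?**

The disks themselves may not survive in usable condition. Without protection, they can begin losing their structure after about seven days in such a current, making handling and extraction difficult. Both her river and laboratory exposures are at risk. That estimate rests on limited experience with herbicide sampling, so she should examine spare disks after increasing times in her own water.

**2. How should she change the samplers?**

She should use open rings only to establish presence or absence over one to four days. For anything longer, she should place a 0.2 µm polyethersulfone membrane over each disk and calibrate the whole unit, because covering slows uptake. She must also check whether the membrane retains these drugs or delays their arrival.

**3. Can she then assume that 18 days is acceptable?**

No. Some herbicides reach half of equilibrium on covered disks within about six days, and her drugs need their own curves. She should fit M(t) = M∞(1 − exp(−kt)) and take ln(2)/k as her initial time limit. Within it, the mass-versus-time slope divided by mean water concentration gives Rs, and the river average is M/(Rs × t).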